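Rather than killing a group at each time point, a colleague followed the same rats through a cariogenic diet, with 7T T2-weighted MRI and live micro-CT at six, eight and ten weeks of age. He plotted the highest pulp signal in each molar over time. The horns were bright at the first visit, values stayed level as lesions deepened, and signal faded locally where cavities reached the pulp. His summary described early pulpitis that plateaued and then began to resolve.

The horns were already bright at the first visit, at an age when sound horns are almost always bright too. My review explained that this cannot date the onset of pulpitis, and that moderate caries would look much the same.

The rest of the curve also misleads. A level peak is compatible with worsening disease, because inflammation expands the bright territory without detectably intensifying it. Fading around an exposure suggests severe inflammation, so his apparently recovering teeth are probably the worst affected.

I asked him to map sound molars at each age and stage every lesion from micro-CT. He should then classify each visit across adjacent slices as horn-only brightness, wider coronal spread or focal darkening. Horn-only visits count as indistinguishable from normal. To quantify darkening, he should divide the maximum directly beneath the lesion by the same-slice deep masseter maximum, keeping neighboring bright pulp out of the region. T2 maps should confirm that the muscle stays stable with age.

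Since diagnostic accuracy is unknown, he should test the rule on held-out sound teeth and against terminal histology.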